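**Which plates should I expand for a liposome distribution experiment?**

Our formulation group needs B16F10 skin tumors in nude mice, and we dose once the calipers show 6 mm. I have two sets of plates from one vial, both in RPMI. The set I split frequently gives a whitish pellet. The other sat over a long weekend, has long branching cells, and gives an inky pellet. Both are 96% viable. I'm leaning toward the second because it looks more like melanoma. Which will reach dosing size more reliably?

B16F10 cells that pellet gray to white tend to form better tumors than those that have turned black in crowded dishes. The darkening and branching probably reflect a more differentiated, slower-dividing state. A viability stain only tests whether membranes are intact, so matching scores do not make your two sets equivalent. With the inky cells, expect more mice whose tumors are undersized or absent on dosing day.

Expand the whitish set, provided it has stayed under 80% confluence, and hold it under that limit at every split. On a 10 cm dish, that means fewer than about 6 × 10^6 cells. Seed lightly before weekends, and use more plates when you need a bigger harvest. Throw out the overgrown set, and go back to the freezer if the other ever follows it.

This guidance rests on limited experience with DMEM and C57BL/6 hosts, and medium affects pigment. Before setting a color cutoff for RPMI and nude mice, keep a sparse reference plate, compare pellets against it, and see how shade tracks your tumor sizes.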